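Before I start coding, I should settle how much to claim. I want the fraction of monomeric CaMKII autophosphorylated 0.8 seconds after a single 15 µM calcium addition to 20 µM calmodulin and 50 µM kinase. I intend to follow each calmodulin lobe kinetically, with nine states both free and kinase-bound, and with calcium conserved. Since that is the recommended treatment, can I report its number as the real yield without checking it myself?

The model is the right choice. With calcium this limited and a subsecond readout, the alternative of calculating fully loaded calmodulin at equilibrium and letting only that bind can come out around a hundredfold higher. But that is one model set against another. It doesn't tell me that the lower number matches a tube, and I can't assume the same ratio at my protein concentrations.

So I do need a check of my own. First I'll confirm that my rates respect microscopic reversibility and dissociation data, and that free plus bound calcium always sums to 15 µM. I'll also confirm that paired subunits phosphorylate at about 1 per second with full calmodulin, and 10 to 20 times slower with a single loaded lobe.

That covers the implementation. For the absolute yield I need measured autophosphorylation under matching conditions, ideally a short quenched time course spanning 0.8 seconds. I'll build the whole kinetic scheme as planned, call its output a prediction, and book the quench-flow instrument before quoting a real yield.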